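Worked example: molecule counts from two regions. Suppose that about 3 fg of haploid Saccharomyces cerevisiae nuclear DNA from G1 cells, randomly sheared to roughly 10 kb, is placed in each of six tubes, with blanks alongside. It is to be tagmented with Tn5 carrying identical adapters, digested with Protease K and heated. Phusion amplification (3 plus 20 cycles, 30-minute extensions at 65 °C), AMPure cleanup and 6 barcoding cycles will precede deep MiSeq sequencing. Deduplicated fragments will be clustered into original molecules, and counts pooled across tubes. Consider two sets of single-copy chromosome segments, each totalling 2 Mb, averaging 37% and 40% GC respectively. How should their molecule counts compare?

I'll start with how much DNA is present. One femtogram is roughly 0.9 Mb, so each tube holds about 2.8 Mb, or 280 molecules of 10 kb. That is a little under a quarter of a 12 Mb genome. Six tubes hold about 1,700 molecules, and each 2 Mb set should receive a sixth, roughly 280. G1 cells give me no replication-related difference in copy number.

Could Tn5 preference hide molecules from one set? It does have sequence bias, but 37% and 40% GC are close, and each 10 kb molecule offers many acceptable sites. The enzyme should also be in vast excess over so little DNA. If a molecule yields roughly ten to twenty fragments, I need to recover only a few to count it. For illustration, even if bias cut the mean number recovered from five to four, the chance of seeing at least one would fall only from about 99% to 98%. Bias would matter if recovery were near one fragment per molecule, which the cluster sizes would reveal.

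Amplification could also favour some fragments, and identical adapters suppress short ones through hairpin formation. However, both sets have ordinary compositions for Phusion, the long extensions are generous, and deep sequencing of a few tens of thousands of distinct fragments lets deduplication remove most differences in yield.

Finally, overlapping molecules could be merged during clustering. At about 0.23-fold coverage per tube this will cause some undercounting, but equally in both sets, provided I cluster within tubes before pooling.

I therefore expect essentially equal counts, a ratio near 1:1, with up to roughly 280 molecules per set and somewhat fewer after losses. Sampling alone gives about ±17 per count and 8 to 9% on the ratio, so a difference of 10 to 15% would not demonstrate GC bias.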